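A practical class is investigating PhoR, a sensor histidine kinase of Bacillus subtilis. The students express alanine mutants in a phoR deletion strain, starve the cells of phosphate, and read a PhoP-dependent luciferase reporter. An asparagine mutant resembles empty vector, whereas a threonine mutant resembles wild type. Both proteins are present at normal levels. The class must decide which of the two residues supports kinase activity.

Question 1. Most people would first compare luminescence and dismiss the threonine. Why is that premature?

Answer. The promoter may be fully on with only a small part of PhoR's normal activity. A weak enzyme and an intact one would then give the same light, however often the measurement was repeated. Equal abundance says nothing about catalytic speed.

Question 2. Which experiment decides the matter?

Answer. Measure autophosphorylation of the purified proteins with [γ-32P]ATP, alongside wild type and a variant whose phosphoaccepting histidine is replaced by alanine. Separate early time points by SDS-PAGE and plot background-subtracted label per Coomassie-stained protein against time. Relative activity is the mutant's linear slope divided by wild type's, estimated from at least three repeats.

Question 3. How should the threonine then be classified?

Answer. Set a cutoff outside wild-type variation, such as an arbitrary 50%. A confidence interval wholly below it means the residue is important, with its defect masked in cells. One wholly above it means unimportant under these conditions. An interval crossing it leaves the question open.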